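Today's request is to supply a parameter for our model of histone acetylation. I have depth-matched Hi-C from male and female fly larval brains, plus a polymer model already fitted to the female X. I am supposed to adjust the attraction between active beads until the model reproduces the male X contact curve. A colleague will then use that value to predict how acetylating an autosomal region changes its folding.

If I tune the attraction now, it will absorb the effect of the missing homolog, and we will export that error to a paired autosome. Unpairing alone is predicted to flatten decay, apparently by making the fibre more flexible. Dropping inter-homolog contacts would steepen it instead.

I will first start the copies apart, remove their tethers and rerun the dynamics with states fixed. Only the remaining slope difference is a candidate for acetylation. This expectation comes from one model, so I will check that inactive male X chromatin flattens too.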